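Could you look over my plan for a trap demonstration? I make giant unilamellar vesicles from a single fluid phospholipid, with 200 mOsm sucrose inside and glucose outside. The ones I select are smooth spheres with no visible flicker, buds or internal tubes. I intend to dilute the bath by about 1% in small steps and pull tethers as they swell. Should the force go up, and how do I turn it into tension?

Yes, expect it to go up. Swelling can leave tension unchanged when a cell has folds that feed out spare area, as neutrophil-like cells apparently do under mild shock. Reports on that are mixed, and it needs checking in each cell type. Your vesicles are already taut and have no buds or tubes, so taking up water must stretch the bilayer. Go ahead as planned.

Record a baseline force, dilute one step, allow water to equilibrate, and measure the same vesicle again. Keep the chamber covered, since evaporation could cancel such a small dilution, and include an exchange at unchanged osmolarity to reveal flow artifacts.

Calculate T = F²/(8π²κ), using the measured force F and your lipid's bending rigidity κ. A doubled force means four times the tension. With no cortex present, you can read this directly as bilayer tension.

Keep the steps small, because bilayers rupture after only a few percent of stretch. If force suddenly falls, check whether the vesicle has leaked.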